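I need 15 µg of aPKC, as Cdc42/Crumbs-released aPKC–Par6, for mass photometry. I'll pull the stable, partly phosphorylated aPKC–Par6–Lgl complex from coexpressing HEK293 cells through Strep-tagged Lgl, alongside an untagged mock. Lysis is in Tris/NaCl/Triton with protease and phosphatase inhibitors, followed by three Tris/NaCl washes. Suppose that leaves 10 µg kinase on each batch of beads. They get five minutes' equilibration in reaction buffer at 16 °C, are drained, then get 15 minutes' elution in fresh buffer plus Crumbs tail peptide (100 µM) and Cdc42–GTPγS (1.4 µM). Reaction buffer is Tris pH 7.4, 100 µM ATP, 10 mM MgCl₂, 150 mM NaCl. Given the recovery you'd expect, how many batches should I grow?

Two batches hold 20 µg of kinase, so reaching 15 µg would take 75% recovery. That depends on the kinase still being on the beads when elution begins.

The Strep tag holds Lgl, and aPKC–Par6 stays only as long as it grips that partly phosphorylated substrate. Triton and Tris/NaCl washes should be tolerated by a stable complex, and the assumed 10 µg already allows for those losses. Phosphatase inhibitors preserve the phosphates that Lgl has acquired so far.

What does equilibration do besides change the buffer? It supplies ATP and magnesium to a kinase already bound to its substrate. Completing Lgl phosphorylation weakens that interaction, so aPKC–Par6 could leave during those five minutes and be drained away before Crumbs and Cdc42 arrive.

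Does the complex's stability rule that out? Survival through washes without ATP says little about survival with it, and in cells, phosphatases and rebinding can replenish the complex. Cooling to 16 °C slows catalysis, but only a few phosphate transfers are needed. I cannot say what fraction would escape, although it could be large enough that extra batches would mostly feed the discarded liquid. The untagged mock would not reveal this loss.

The remedy is to leave ATP out of the equilibration and introduce it with Crumbs and Cdc42–GTPγS, so that released kinase enters the fraction you collect. Magnesium can stay, and it also supports nucleotide binding by Cdc42. Some release may still be driven by ATP alone, so appearance in the eluate will not itself prove dependence on the two ligands.

Even then, a 15-minute elution is unlikely to be complete. Taking 50% as a planning assumption gives 5 µg per batch, so three would leave no margin.

Grow four batches and equilibrate without ATP. Process one first and quantify its eluted kinase against gel standards. If it gives at least 3.75 µg, finish the other three; otherwise, divide 15 µg by that yield and round up for the total needed.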